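A stopwatch can persuade you that an impaired mouse is strong. It may cling beneath a cage lid for as long as a healthy animal, probably because it stays still and anchors itself with its tail and hind paws. A thin rod, offering fewer holds, exposes the deficit.

A binding assay can similarly suggest that a plant immune receptor still recognises its former target after the recognition domain is replaced. The two are recovered together even with that domain deleted, because other parts of the receptor support the association. Both measurements register success without identifying what achieved it, so a real loss goes unseen.

We ask users to remember this with requests like the following.

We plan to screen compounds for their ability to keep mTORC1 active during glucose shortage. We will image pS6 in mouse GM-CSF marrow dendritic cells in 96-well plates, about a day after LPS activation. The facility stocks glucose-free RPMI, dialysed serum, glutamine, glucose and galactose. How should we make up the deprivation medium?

Staining for pS6 is equally blind to how the signal is maintained, and galactose would offer the cells an extra hold. In it they cease making nitric oxide, respiration recovers, and AMPK never restrains mTORC1. Like the receptor's leftover association, pS6 would persist after the intended support had gone. Untreated wells would already be bright, leaving nothing for a compound to rescue.

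Galactose medium is not a form of low-glucose medium for this purpose, so leave the substitute out. Activate in normal medium for 8 hours, wash, and pilot 10, 5, 2, 1 and 0 mM glucose with dialysed serum for 20 hours. Use 20 nM rapamycin to set the staining floor. Do not validate by HIF1α loss, which also occurs with mTORC1 active. Screen at a concentration that lowers pS6, raises the AMPK marker pACC and preserves viability.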